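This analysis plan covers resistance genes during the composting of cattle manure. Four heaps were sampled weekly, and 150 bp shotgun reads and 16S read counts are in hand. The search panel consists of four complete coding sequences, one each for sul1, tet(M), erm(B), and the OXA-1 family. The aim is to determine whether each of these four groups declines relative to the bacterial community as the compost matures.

Counts arise when random DNA fragments match a panel sequence. They can split when a database includes partial duplicates, as CARD v3.1.4 does with OXA-33 and OXA-140, which must be traced to full-length OXA-4 and checked by assembly. Our panel holds four unrelated, complete genes, so no such split can occur. We will therefore keep each read's top hit, calculate (gene reads / gene length) / (16S reads / 16S length), and follow each heap over time. Results will be reported by group, without allele claims.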